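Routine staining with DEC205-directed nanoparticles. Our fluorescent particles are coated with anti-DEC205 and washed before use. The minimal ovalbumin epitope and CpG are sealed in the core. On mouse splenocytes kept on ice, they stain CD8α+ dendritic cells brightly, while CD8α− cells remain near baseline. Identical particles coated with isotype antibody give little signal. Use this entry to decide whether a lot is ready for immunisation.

Short epitopes and phosphorothioate oligonucleotides can bind dendritic cells themselves when they hang exposed from an antibody, producing signal that receptor blockade leaves behind. Here both are inside the particle and cannot touch the cell surface. The ordinary receptor controls are therefore sufficient, with no need for cargo competitors or a redesigned antigen.

1. Titrate the particles and choose a dose below saturation, so that differences between lots remain visible.
2. Apply Fc block and gate live single cells, to limit routine staining artefacts.
3. Compare targeted and isotype-coated particles at equal particle numbers in both subsets. This accounts for any stickiness of the shell.
4. Pretreat one tube with 100 µg/ml unlabelled anti-DEC205 for 15 minutes. A fall towards the isotype level confirms receptor dependence.
5. Record median fluorescence and accept the lot if staining follows receptor expression and is blocked. The pattern described above can be read as DEC205 targeting.
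6. Proceed to immunisation with an isotype-particle group, since uptake and priming still need their own measurements.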